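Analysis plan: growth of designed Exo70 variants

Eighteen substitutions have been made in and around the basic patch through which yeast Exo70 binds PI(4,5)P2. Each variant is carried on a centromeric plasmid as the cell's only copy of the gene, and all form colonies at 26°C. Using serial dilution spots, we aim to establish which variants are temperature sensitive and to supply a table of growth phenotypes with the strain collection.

The customary test compares 26°C with 37°C and passes anything that grows at both. Its flaw is the assumption that defects only deepen with warming. Heat also raises PI(4,5)P2, which may prop up a weakened binding site, and a mutant can fail at 35°C while growing at 37°C.

We will therefore proceed as follows.

1. In the first round, we will spot all eighteen variants beside wild type at 26, 30, 35, and 37°C, measuring the actual incubator temperatures. No variant will be eliminated by a preliminary 37°C test.

2. After two days, we will call a variant temperature sensitive if it grows at 26°C and fails on any warmer plate where wild type grows.

3. We will repeat any series showing recovery with heat, then assign the temperature of poorest growth as restrictive.

4. The table will show all four scores. A variant that passes the endpoints but lacks the middle plates will remain unresolved.

Reversal is documented for only a few related Boi1 alleles. These plates will show whether it applies to our Exo70 variants.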